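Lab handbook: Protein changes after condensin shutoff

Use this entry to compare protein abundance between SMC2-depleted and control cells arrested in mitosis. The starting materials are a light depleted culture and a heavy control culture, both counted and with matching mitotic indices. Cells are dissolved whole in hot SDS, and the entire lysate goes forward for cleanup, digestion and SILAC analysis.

1. Mix equal cell numbers before lysis, so that both labels share every handling loss. Separate isolation followed by DNA matching is needed when fragile chromosomes must survive purification, where condensin mutants can be under-recovered by about half. Here the whole cell is dissolved, so chromosome strength cannot affect recovery.
2. Lyse and digest the mixture as one sample, because parallel tubes would add variation.
3. Center the log2 light/heavy ratios on their median as usual, which removes small counting errors. Report them as changes in total cellular abundance.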